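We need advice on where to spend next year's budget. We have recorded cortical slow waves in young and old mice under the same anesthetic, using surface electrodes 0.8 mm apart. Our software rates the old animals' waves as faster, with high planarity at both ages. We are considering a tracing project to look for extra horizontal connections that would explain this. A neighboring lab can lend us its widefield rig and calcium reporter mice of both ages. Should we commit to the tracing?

Your speed and your planarity both come from contacts 0.8 mm apart, so neither tells you what fronts do between them. If aging makes waves more tortuous, the grid averages timing gradients that point different ways. The resulting gradient is smaller and more uniform, giving fast, planar-looking waves. Old cortex could even be locally slower, and you would be tracing connections to explain a sampling effect.

Borrow the rig first, and image both ages at your anesthetic dose. Filter at 0.1–5 Hz, take Hilbert-phase crossings of −π/2 as arrival times T, and cluster them into waves. Compute local speed as 1/|∇T|. Next, downsample the signals in several steps to 0.8 mm, detecting waves again each time, and plot speed and planarity against spacing by age. Check with local minima as a second detector.

If old mice remain faster toward fine spacing, the tracing has a reasonable premise. If they pull ahead only after coarsening, report a scale-dependent difference and investigate wave structure first. Calcium is slow and indirect, so a crossing would show that spacing can produce your electrode difference without proving that it explains all of it.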